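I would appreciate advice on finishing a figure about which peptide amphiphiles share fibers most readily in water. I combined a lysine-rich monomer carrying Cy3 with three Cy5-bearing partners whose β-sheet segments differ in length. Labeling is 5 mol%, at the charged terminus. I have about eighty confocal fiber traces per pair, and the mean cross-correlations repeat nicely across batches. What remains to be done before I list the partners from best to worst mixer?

Correlations like yours come from peptides and dyes assembling together, so label effects repeat in every batch. Even at your loading and attachment site, switching which monomer carries which dye can change the histogram's center and shape. Prepare the opposite assignments and compare them without pooling. Drop the imaging rank if the order changes or the shifts approach the gaps between partners. Build your list from unlabeled samples, looking for agreement between two signs of mixing: nonadditive circular dichroism, and partners acquiring similar hydrogen/deuterium exchange kinetics when followed individually by mass spectrometry.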